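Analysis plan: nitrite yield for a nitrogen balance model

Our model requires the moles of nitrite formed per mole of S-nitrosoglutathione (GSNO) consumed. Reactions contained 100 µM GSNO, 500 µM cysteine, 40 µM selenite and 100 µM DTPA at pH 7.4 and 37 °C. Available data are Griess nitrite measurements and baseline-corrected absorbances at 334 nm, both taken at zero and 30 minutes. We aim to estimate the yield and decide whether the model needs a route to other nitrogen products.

The yield's denominator rests on a late absorbance reading in cysteine with 40 µM selenite. Such mixtures can exhaust GSNO within minutes and then develop stable product absorbance that A500 subtraction leaves partly intact. Consumption could appear halved, doubling the yield and hiding any other nitrogen route.

We will therefore remeasure consumption before modeling.

1. We will scan GSNO alone, introduce selenite and then cysteine, and acquire spectra every half minute for 30 minutes, followed by Griess sampling.
2. From A = A334 − A500, we will obtain f = (A_start − A_min)/A_start and record the minimum's time. A rebound makes f a lower bound.
3. Loss of the 334 nm band will indicate completion. Uncorrected A480 and a GSNO-free mixture will reveal products, although that blank will not be subtracted.
4. Yield will equal nitrite formed divided by (f × 100 µM), reported as an upper bound if absorbance rebounds.

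Nitrite recovery may reach only about 70%, so the model will not assign missing nitrogen to intact GSNO without spectral evidence.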